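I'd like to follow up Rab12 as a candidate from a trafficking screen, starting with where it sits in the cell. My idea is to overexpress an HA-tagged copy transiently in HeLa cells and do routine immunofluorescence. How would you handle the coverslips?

Split them into two sets. Fixed directly, these cells give diffuse Rab12 staining, whereas draining their cytosol first gives a Golgi pattern. Fix one set normally. Put the other, still unfixed, on ice for 5 minutes in 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate containing 40 µg/mL digitonin. Wash with detergent-free buffer and fix. Other groups' experience is mixed, so costain both sets for a Golgi marker and compare them before assigning your candidate a compartment.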